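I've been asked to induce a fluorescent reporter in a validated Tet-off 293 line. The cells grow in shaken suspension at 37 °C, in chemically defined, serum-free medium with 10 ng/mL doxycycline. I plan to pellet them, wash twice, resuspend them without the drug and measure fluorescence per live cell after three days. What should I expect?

The familiar worry is tetracycline hidden in serum, but this medium has no serum.

What catches my eye is repeated washing before a measurement, since anything held lightly on a surface can leave with the liquid. Enzymes bound reversibly to mineral particles can leach off, for example, and the loss looks like inactivation. Likewise, rinsing adherent 293T producers tends to reduce and scatter their multi-day yield, probably by unsettling the sheet. At about 1 ng/mL doxycycline, I would simply drain and refill those.

But that failure needs an attachment to break, and my cells already float. I recover them by centrifugation at each wash, and their later output doesn't depend on gripping plastic.

I'll do the two washes as planned, return the cells to warm, drug-free medium, and read them on day three. I expect fluorescence to rise above that of the usual repressed control.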